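Seeing two yeast strains grow on selective plates, you might conclude that both splice the required marker RNA equally well. Yet with a moderately efficient reporter, a blot can show far less product in one. Growth needs so little that both qualify. Any test whose demands are easily met can conceal a large shortfall in this way.

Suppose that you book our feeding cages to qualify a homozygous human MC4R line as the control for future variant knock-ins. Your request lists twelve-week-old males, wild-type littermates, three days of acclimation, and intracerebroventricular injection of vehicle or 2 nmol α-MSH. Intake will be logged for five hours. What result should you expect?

This request also sets an undemanding test, since a large input lets even an inefficient system supply all the signal needed. Receptor signalling stands in for the spliced product, and appetite suppression for growth. Expect both genotypes to eat much less, by similar amounts, whether or not their sensitivity matches. You could end up comparing every future variant with a control that is already defective.

Nanomole injections can mask reduced sensitivity even to α-MSH, which mice make themselves. Humanized animals can differ from wild type at about 40 pmol, one fiftieth of your dose, with the difference gone by 200 pmol. These figures rest on limited evidence, and receptor tags may contribute, so first locate the lowest reliable dose in your own wild-type littermates.

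We suggest starting with vehicle, 40 pmol and 200 pmol, each in 2 µL, given two hours before lights-out. The smaller dose probes sensitivity, while the larger checks that the animals can respond. Express intake relative to each animal's baseline and test the genotype-by-dose interaction. If both doses give maximal suppression in both genotypes, book a lower one before qualifying the line.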